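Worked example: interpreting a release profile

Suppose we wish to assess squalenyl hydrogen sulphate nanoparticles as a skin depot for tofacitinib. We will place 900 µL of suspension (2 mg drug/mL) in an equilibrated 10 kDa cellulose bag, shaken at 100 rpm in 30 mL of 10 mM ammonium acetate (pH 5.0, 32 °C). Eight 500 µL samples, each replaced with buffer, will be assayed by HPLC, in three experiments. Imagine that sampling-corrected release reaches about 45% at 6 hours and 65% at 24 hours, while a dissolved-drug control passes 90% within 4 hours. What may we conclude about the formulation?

Your dissolved-drug control does much of the work here. The membrane can make any formulation look slow, but free drug passes 90% within 4 hours, whereas the suspension reaches only 45% at 6 hours. The bag blurs the early kinetics but cannot explain that gap. Nor is receiver saturation likely, since complete release of 1.8 mg gives only about 58 µg/mL, comfortably below tofacitinib's solubility at pH 5.

Could degradation be hiding released drug? To turn near-complete release into 65%, roughly a third would have to disappear within a day, and explaining the 6-hour value would require about half to vanish even sooner. Tofacitinib is chiefly vulnerable to alkaline hydrolysis and is comparatively stable in mildly acidic solution. Together with the high control recovery, that makes such losses at 32 °C implausible.

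The medium does limit extrapolation. Protonated tofacitinib can pair with the sulphate groups, so higher salt, a different pH or skin lipids could change the rate appreciably. That leaves the comparison in this buffer intact.

You may conclude that the nanoparticles retain tofacitinib and give sustained release in vitro at pH 5.0 and 32 °C, with a faster early phase, possibly including unbound drug, followed by another 20 percentage points over 18 hours. The remaining 35% or so is most likely still particle-associated. This supports taking the formulation forward as a depot candidate, with deposition and retention in excised skin, against dissolved drug, as the next experiment.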